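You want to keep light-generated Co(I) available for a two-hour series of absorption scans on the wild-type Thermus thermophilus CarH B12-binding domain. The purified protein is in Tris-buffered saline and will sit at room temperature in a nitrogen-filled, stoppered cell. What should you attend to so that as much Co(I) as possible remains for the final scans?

Change the buffer first. Even without oxygen, this domain converts completely to Co(II) in Tris in about an hour, halfway through your series. Decay is slower in phosphate. A repeatable loss in Tris therefore does not by itself indicate a leaking stopper or an inherent limit of the protein, and extra purging leaves the buffer effect in place. Exchange thoroughly into phosphate before switching on the light, and keep the cell anaerobic. Some decay will continue, so track Co(I) at 388 nm and take your most important scans first.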